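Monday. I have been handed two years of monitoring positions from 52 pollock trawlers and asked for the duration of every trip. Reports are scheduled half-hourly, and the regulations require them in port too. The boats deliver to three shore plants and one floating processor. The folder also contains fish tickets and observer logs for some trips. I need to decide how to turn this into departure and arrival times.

I cannot assume the regulations guarantee dockside records. One silent delivery would make polygons join two trips, and flagging it would leave me without either duration.

I will tabulate gaps near all four delivery points, then compute gap − (d1 + d2)/v from the bracketing distances to port and transit speed. Inbound before, outbound after and enough time left to unload means I split. I will tune each site's thresholds on observed trips and corroborate with tickets. Boundaries will come from travel time to the dock, because gap midpoints could count unloading as sea time.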